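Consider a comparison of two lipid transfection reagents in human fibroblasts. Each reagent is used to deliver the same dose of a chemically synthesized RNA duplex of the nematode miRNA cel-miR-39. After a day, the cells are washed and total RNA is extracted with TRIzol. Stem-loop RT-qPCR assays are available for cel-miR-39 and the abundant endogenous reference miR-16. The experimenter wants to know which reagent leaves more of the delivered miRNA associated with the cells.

Transfection experiments call for a look at what was delivered. When cells receive a plasmid encoding a miRNA precursor, some of it accompanies the RNA through extraction and can be detected by a stem-loop assay. Because that signal mostly requires reverse transcription, a no-RT control can miss it. Such experiments need DNase treatment and a comparison with mock-treated aliquots.

Here the cargo is synthetic RNA, and the human genome does not encode cel-miR-39. No DNA in the preparation encodes the target's precursor. Any genomic contribution to a reference as abundant as miR-16 is negligible. The ordinary comparative Ct procedure is therefore appropriate, without added digestion.

1. Prepare at least three independent transfections per reagent, together with untransfected cells. Wash all wells identically.
2. Measure each RNA concentration and dilute to 2 ng/µL.
3. Use 5 µL, or 10 ng, in each 15 µL reverse transcription. Run target and reference separately, unless a freshly mixed primer pair has been shown to give the same results.
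4. Amplify in technical triplicate with the usual no-template and no-RT controls. Untransfected cells establish the background for cel-miR-39.
5. Confirm that the two assays have similar efficiencies, close to a doubling per cycle, and that ΔCt stays constant between 10 and 20 ng of input. Delivered RNA can be very plentiful, so check that its signal lies within the linear range.
6. For each transfection, calculate ΔCt = Ct(cel-miR-39) − Ct(miR-16), and then average within each reagent.
7. Express reagent B relative to reagent A as 2^(ΔCt A − ΔCt B), estimating uncertainty from the independent transfections.

If the mean ΔCt is one cycle lower with B, those cells carry about twice as much of the miRNA. This result can be read at face value as cell-associated RNA, which includes material on the surface or in endosomes as well as in the cytoplasm.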